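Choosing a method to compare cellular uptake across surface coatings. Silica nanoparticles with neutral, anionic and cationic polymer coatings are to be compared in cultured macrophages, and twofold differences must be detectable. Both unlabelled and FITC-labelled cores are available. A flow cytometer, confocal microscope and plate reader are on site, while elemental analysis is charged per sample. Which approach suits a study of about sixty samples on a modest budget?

Use the FITC cores and read alkaline cell digests on the plate reader. Coatings containing polyethyleneimine can dim FITC far more than twofold, and acidic lysosomes change brightness again, so even brightness-corrected flow cytometry is only qualitative. Dissolving the silica puts all the dye in the same environment.

1. Start with 25 µg/mL for 2 to 4 hours, in at least three independent experiments with untreated controls and 4 °C controls to estimate surface binding.
2. Wash well, rock overnight in 1 M NaOH in the dark, and read at 490/520 nm.
3. Calibrate against each dosing suspension, spiked into lysate and digested identically. Normalise to cell number.

Confirm internalisation by confocal or flow (10,000 live single cells), quenching surface fluorescence with trypan blue and neutralising lysosomes with monensin or ammonium chloride at pH 7.4. Send six to nine samples for silicon analysis, since digests also count leaked dye.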